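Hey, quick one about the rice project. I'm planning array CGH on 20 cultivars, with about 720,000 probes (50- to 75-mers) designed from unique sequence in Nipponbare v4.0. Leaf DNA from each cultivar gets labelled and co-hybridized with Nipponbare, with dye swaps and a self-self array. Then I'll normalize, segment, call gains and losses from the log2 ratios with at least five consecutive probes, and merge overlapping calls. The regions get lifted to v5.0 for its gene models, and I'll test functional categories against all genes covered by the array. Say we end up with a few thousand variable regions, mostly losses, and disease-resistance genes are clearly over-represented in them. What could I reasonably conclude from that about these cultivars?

The obvious reading is that these cultivars differ from Nipponbare at many loci, and that disease-resistance genes are among the most variable parts of their genomes. That makes biological sense, since many sit in tandem clusters that readily gain and lose members through unequal recombination.

What could undo it is the change of assembly, if probes that were unique in v4.0 have no match or several in v5.0. But these are successive versions of the same well-sequenced genome, so the great majority of unique sequence should carry over. The ratios come from the DNA itself, and each call needs five consecutive probes, so scattered bad probes will do little. A revised segment could misplace a few regions or fail to lift, but creating a clear enrichment among thousands would take widespread misassignment specifically onto resistance genes. That is very unlikely, and your background of array-covered genes already allows for which genes you could detect.

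So the obvious reading holds. You can conclude that the panel has extensive copy number variation relative to Nipponbare, disproportionately affecting resistance genes. Describe the losses as sequence that is absent, reduced in copy number or too diverged to hybridize. Their excess is expected, because a Nipponbare array cannot see sequence found only in other cultivars, so it doesn't imply smaller genomes. The variable resistance loci are good candidates for differences in pathogen recognition, which phenotyping could then test.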